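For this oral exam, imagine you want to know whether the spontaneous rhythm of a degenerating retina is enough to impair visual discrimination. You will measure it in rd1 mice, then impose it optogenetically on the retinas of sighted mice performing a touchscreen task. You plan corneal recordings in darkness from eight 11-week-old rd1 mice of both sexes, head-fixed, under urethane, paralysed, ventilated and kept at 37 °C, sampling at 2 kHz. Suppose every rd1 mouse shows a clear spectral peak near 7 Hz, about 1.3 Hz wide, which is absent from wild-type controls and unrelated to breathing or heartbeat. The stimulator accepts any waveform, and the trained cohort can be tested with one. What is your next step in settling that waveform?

A peak in all eight rd1 mice, absent from controls, is unlikely to be chance or equipment noise. Sampling at 2 kHz is ample, breathing and heartbeat have been excluded, and paralysis removes eye movements and muscle activity. It is tempting to program 7 Hz with a little jitter to match the width.

A corneal electrode, though, registers any voltage difference between itself and its reference. Hippocampal theta can spread through the head and lies near this band. Its absence from identically recorded controls argues against that source, although blind mice could have different brain states under anaesthesia. I think a retinal origin is more likely, but it remains an inference.

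Even a retinal field mostly reflects summed radial currents, with out-of-phase regions cancelling. The brain receives ganglion cell spikes, which could come in brief bursts beneath a smooth corneal wave. Nor does a width of 1.3 Hz specify a waveform, since wandering frequency and intermittent bursts can give the same spectrum.

Then there is the urethane, which was present in every recording. The rhythm is thought to arise among coupled amacrine and bipolar cells, and its timing should depend on membrane conductances and inhibition, both of which anaesthetics can alter. Holding the body at 37 °C removes cooling as a concern, but agreement among eight mice cannot reveal a drug effect they all share. My touchscreen animals will be awake. If the waking rhythm is faster or less regular, I would spend my only test on the wrong stimulus, and a negative result would mean little.

My next step is therefore to record optic tract spiking alongside the corneal signal in a few awake, head-fixed rd1 mice of the same age, and build the waveform from that firing pattern. I would give urethane at the end of the session to see whether the same rhythm becomes the 7 Hz peak, and then silence the eye to confirm its source. I am fairly sure the rhythm is retinal, but not sure enough that its frequency and shape survive waking to commit the trained cohort yet.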